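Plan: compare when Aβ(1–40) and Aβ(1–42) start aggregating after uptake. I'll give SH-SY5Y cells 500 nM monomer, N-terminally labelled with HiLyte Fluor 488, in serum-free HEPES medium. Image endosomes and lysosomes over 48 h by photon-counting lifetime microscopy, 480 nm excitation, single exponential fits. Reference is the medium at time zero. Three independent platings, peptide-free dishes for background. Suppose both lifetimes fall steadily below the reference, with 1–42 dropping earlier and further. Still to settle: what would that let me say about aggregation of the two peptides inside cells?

Let's follow a labelled peptide. It starts dilute in neutral medium, is taken up, and over minutes to hours reaches a smaller, more acidic compartment where more peptide keeps arriving. Those conditions favour assembly, which brings dyes close enough to quench one another and shorten their lifetime.

Could the new surroundings shorten it without assembly? The dye is largely insensitive to endosomal pH, although a higher refractive index and nearby proteins could shift its lifetime by roughly a few percent. That could contribute an early offset, but both peptides carry the same dye along much the same route. It poorly explains a continuing decline that differs between them. Crowding of free monomers is also unlikely to suffice. Even a thousandfold concentration to 0.5 mM leaves them roughly 15 nm apart, beyond efficient quenching. If proteases release the dye, we would generally expect less quenching.

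Meanwhile, our cell spends two days without serum, which can increase autophagy and lysosomal autofluorescence. To create this result, that background would have to supply a substantial, growing share of the photons. Our peptide-free dishes show whether it does, and bright, peptide-loaded vesicles should dominate. Provided the cells remain attached and intact, starvation is a shared condition that may affect absolute timing but is unlikely to create the ordering.

We can reasonably say that both peptides progressively assemble in endosomes and lysosomes, with detectable aggregation beginning earlier for Aβ(1–42). Its larger fall indicates more quenching, consistent with more extensive or tighter assembly. We should describe this as the behaviour of labelled peptides under continuous exposure, since faster accumulation may contribute to the lead of 1–42. The lifetimes alone do not give us an aggregated fraction or distinguish oligomers from fibrils.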